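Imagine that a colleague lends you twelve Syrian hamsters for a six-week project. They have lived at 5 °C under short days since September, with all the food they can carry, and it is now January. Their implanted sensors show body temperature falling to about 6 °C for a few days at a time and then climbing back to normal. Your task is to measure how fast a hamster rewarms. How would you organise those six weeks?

You would leave the husbandry alone and start recording.

There is a time to worry about full food bowls. A Syrian hamster newly placed in the cold can put off hibernating for about three months if it is well fed. To start such an animal sooner, you allow three weeks of cold and short days, then, with approval, step its daily food down through 10, 5 and 3 g.

But look at these temperature traces. The animals are already cycling, so the wait is over. Cutting their food would add risk and might alter the rewarming you came to measure.

Keep the temperature, lighting, water and hoards as they are. Log every minute or two, and check breathing quietly each day, calling the veterinarian at once if you cannot detect it. For each spontaneous arousal, divide 20 °C by the time taken to climb from 10 to 30 °C. Leave out arousals provoked by handling. Average within each hamster, then report the mean and confidence interval across hamsters, since your sample size is twelve.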